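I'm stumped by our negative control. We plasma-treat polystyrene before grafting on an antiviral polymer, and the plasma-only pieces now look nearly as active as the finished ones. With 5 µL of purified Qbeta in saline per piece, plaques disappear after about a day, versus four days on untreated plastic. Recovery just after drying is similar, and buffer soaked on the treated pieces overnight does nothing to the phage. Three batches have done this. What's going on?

My best bet is droplet spreading. Plasma makes polystyrene hydrophilic, so your 5 µL leaves fewer phage per mm² than on untreated plastic, and sparse deposits become undetectable sooner without any antiviral chemistry. Your checks argue against leachates and poor initial recovery.

- To test this, photograph the footprints and calculate PFU per wetted mm², then confine drops to equal areas with punched silicone masks. If masks leak, scale concentration to footprint instead, though doses and drying times will then differ. If the gap closes, match density from now on, including on grafted pieces.
- Binding may also strengthen with time. Elute at 24 hours with 3% beef extract plus 0.05% Tween 80, and switch eluent if plaques return.
- If neither helps, suspect reactive surface groups, and put the controls through mock grafting without polymer.

Keep plasma-only as your comparator, with matched age and humidity. A wet test under cover film, as in ISO 21702, will show what the polymer adds without drying effects.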